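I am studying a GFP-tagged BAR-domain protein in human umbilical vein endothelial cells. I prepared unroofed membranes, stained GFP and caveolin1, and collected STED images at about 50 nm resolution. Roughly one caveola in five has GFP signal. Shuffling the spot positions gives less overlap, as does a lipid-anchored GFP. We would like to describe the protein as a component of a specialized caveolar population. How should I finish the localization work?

Images like yours arise in two ways. A protein may bind some caveolae, or it may sit on adjoining clathrin-coated structures and blur into them. Either can give about 20% overlap. Shuffling erases that adjacency and a uniform membrane marker does not mimic it, so neither control separates the explanations.

Prepare new sheets with three labels together: an Atto647N anti-GFP nanobody, caveolin1 with Alexa594, and clathrin heavy chain with Alexa488. In parallel, substitute cavin1 as a caveolar reference and dynamin2 as a clathrin-associated reference.

Score every caveola for above-background GFP within about 75 nm of its center, and score clathrin structures with their rims. Then calculate the positive fraction separately for caveolae near and far from clathrin, dividing at 100–150 nm from the coat edge. That cutoff is unvalidated, so try several.

Call the protein caveolar if it follows caveolin1, persists far from clathrin, and exceeds both chance and dynamin2. Confirm with endogenous staining. Overlap confined to clathrin's neighbors remains unproven and needs correlative platinum replica electron microscopy.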